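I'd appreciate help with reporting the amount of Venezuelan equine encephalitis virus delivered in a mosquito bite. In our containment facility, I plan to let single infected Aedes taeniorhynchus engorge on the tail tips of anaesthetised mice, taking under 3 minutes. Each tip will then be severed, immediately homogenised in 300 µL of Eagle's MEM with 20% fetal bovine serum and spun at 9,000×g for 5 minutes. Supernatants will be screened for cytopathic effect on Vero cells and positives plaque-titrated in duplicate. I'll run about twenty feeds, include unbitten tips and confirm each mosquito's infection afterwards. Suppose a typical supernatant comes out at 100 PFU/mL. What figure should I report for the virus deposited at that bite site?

The whole tip goes into 0.3 mL, so the amount recovered is the titre multiplied by that volume: 100 PFU/mL × 0.3 mL = 30 PFU. The tip itself adds little volume, and the pellet doesn't change the concentration in the liquid.

Could much of the virus have disappeared into mouse cells before you assay it? For that, most particles would have to enter cells, or bind tightly enough to pellet with debris, within a few minutes. Attachment and uptake generally build over tens of minutes, whereas your feed lasts under three and is followed immediately by homogenisation and dilution in serum-rich medium, which helps preserve infectivity. Any such loss should be modest beside the variation between bites, which can span orders of magnitude, so I wouldn't apply a correction. Replication can't inflate the count either, because progeny take hours to appear.

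For that bite, report **about 30 PFU (1.5 log10 PFU) deposited at the bite site**, as measured by Vero plaque assay of the tail tip.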